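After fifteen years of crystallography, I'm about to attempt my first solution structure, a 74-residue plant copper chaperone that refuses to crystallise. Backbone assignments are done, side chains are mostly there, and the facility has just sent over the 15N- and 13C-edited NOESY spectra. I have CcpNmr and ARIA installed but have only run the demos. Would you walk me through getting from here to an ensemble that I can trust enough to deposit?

Let ARIA assign the NOEs while you check its input.

1. Bring proton assignments above 90%, especially methyls and aromatics.
2. Confirm the copper and cysteine oxidation states.
3. Pick both NOESYs in CcpNmr, align their referencing and remove artefacts.
4. Add confident TALOS-N dihedrals and run ARIA's default iterations, with tolerances around 0.03 ppm for protons and 0.4 ppm for heteronuclei.
5. Inspect recurring violations and rejected peaks in the spectra, correct and repeat.
6. Calculate 100 structures and water-refine the best 20.
7. Run wwPDB validation, aiming for no recurring violations above 0.5 Å and over 90% favoured Ramachandran residues, then deposit with shifts and restraints.

Bundle RMSD measures precision, so don't read it as resolution. The copper-binding loop may be legitimately disordered, especially without metal.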